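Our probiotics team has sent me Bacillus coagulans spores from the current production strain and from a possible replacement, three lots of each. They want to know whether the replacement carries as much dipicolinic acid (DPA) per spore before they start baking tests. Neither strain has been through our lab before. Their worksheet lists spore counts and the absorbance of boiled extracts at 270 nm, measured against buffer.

I cannot tell from this worksheet how much of the absorbance is DPA. Other compounds absorb at 270 nm, and a strain carrying more of them could look normal with almost no DPA. That happens in some Clostridium difficile mutants. I do not know whether it happens here, so I will check.

Every lot gets its own unboiled comparison. I will prepare two tubes, each with about 2 × 10^7 spores in 1 ml, and boil one for an hour while keeping the other at 37°C. After pelleting, I will note both absorbances and their difference. If most of the signal is there without boiling, I should suspect background or leakage.

Terbium will separate those possibilities. I will combine 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, wait 15 minutes, and measure 545 nm fluorescence under 270 nm excitation. Buffer-matched standards give the concentrations. The rise on boiling, times extract volume, divided by spore count, is the figure I will send, once I have confirmed that added DPA is recovered.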